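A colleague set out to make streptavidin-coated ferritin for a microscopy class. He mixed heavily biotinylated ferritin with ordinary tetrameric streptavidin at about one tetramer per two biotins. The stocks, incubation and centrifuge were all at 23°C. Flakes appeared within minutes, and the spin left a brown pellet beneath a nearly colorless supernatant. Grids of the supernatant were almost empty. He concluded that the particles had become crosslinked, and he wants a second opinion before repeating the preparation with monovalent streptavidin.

The flakes formed at 23°C in a sample that was never chilled. Some multivalent complexes, notably BAFF 60-mer with excess atacicept, precipitate on ice and dissolve at room temperature, so a cold pellet deserves warming before anyone calls it irreversible. This pellet is already at room temperature, and cold played no part in making it.

His interpretation is reasonable. Each ferritin carries many biotins, and each streptavidin can bridge particles through bonds that scarcely dissociate. His mixing ratio favors a network, and the brown color shows where the ferritin went.

He should go ahead with monovalent streptavidin and fresh ferritin. He can add a modest excess over accessible biotin, incubate, clarify and load the supernatant onto a size-exclusion column as usual. He should then check the early peak for both proteins by SDS-PAGE and compare stained grids with ferritin alone, looking for separate particles with added material around their edges. With one functional site per streptavidin, the particles can be decorated without being joined.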